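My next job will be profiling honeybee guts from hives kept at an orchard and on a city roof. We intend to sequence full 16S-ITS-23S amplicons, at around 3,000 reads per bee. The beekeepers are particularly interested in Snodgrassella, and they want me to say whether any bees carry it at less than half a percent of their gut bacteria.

On sampling alone, an empty count would mean under 3/3,000, or 0.1%. That assumes the workflow registers the genus, though, and these long amplicons can give zero for a major community member while finding it in other samples. Positive nestmates won't settle the matter. I can't say whether bee samples are affected, since the evidence is scant and outcomes vary from lab to lab.

So I'll assemble a mock of bee gut strains, including Snodgrassella, and run it twice from extraction onwards. I want every member close to its expected share both times. Aligning raw and filtered reads to the references, and inspecting unassigned reads, will show whether processing discards anything. If it does, I'll repair that and retest.

Important zeros will get a short-read V3–V4 check on bead-beaten DNA, with blanks. If the mock passes, I'll use the depth limit for the strains covered. If not, the beekeepers get "not detected by this workflow", and I'll only say "under half a percent" once qPCR that detects the genus in the mock supports it.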